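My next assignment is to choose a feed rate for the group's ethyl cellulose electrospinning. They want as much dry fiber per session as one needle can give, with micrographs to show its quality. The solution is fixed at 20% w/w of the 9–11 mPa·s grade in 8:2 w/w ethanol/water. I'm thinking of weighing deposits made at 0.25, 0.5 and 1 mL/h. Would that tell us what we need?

Those rates would only rank three ways of making very little. Raising the feed until trouble starts would mislead me as well. This solution clogs and spins unsteadily near 10 mL/h and can remain fitful at 30, yet it runs without a break at 150. The essential thing is to keep going through the bad stretch.

I'll use a downward 22 G needle, a 20 cm gap and 15 kV, in the hood at around 25 °C and 40% humidity. I'll collect for ten minutes each at 1, 30 and 150 mL/h, checking that the pump copes, then dry, weigh and image everything. Yield is dry mass divided by one-fifth of the solution mass fed.

The fastest run should give about 4 g. I must tell the group that those fibers will be porous, thicker and somewhat weaker, and that I can't promise hours of steady spinning.

Given a steady jet, distinct fibers without beads and a yield near 80%, I'll try running longer at 150. If the mat is wet or fused, I'll recheck the solution and try 100, then fall back on slow feed if necessary.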